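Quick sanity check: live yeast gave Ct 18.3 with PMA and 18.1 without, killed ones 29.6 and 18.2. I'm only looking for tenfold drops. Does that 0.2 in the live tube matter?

No, 0.2 cycles is within ordinary qPCR scatter, and even if real it is only about a 13% loss, whereas a tenfold drop is 3.3 cycles. Your killed cells shift by 11.4 cycles, or over three logs, so you have plenty of range. Carry on, comparing PMA-treated samples with a PMA-treated live control so that any small offset cancels.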